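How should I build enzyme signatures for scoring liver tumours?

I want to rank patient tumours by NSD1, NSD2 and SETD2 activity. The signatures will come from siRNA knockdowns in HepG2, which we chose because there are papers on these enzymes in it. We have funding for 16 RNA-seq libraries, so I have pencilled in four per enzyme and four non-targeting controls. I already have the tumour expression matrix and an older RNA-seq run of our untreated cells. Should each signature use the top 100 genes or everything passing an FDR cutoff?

Best answer: Neither cutoff is likely to give you an NSD1 signature, because HepG2 has almost no NSD1 mRNA, around 1% of TBP or less. The siRNA will still disturb unintended transcripts, and those changes can replicate well enough to pass FDR. You would then be ranking patients by a reagent's side effects. I would work in this order.

1. Look up all three targets in your untreated run and an independent HepG2 dataset. Calculate parts per million as 1,000,000 × gene value / protein-coding total, and set each beside TBP. Values under about 1 are suspect. Avoid percentiles, since the many silent genes make a nearly silent one look respectable.

2. Before committing libraries, test your own cells by RT-qPCR and western blot alongside a line known to express each target. Include a reaction without reverse transcriptase and examine the raw Ct values. The papers cannot settle this for you. Whether the reported NSD1 phenotypes reflect different stocks, residual protein or artefact is unresolved. Low RNA does not prove that protein is absent, so a band of the right size that vanishes on knockdown would justify keeping the arm.

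3. If NSD1 is undetectable and the others pass, run four replicates each of control, NSD2, SETD2 and the double knockdown, with equal total siRNA. For signatures, spending that fourth arm on independent siRNAs may serve you better.

4. Derive the NSD1 signature in an expressing line. Other liver cancer lines may qualify, so check them individually. You could also restore NSD1 in HepG2 beside a catalytically inactive version.

5. Before sequencing, show that each target dropped from a measurable level, and blot H3K36me2 and H3K36me3 against total H3.

6. Build signatures from genes passing FDR, and verify key members with independent reagents or rescue. NSD2 depletion may hit harder without NSD1, so test that signature in cells expressing both before scoring tumours.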